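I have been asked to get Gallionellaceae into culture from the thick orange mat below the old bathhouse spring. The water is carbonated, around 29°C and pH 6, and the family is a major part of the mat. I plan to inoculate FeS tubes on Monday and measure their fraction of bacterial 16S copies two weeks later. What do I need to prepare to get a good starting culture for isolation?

I should build tubes with an FeS-free shelf and cover it with liquid medium. At high dilution that makes Gallionellaceae a large majority. My habitual semisolid overlay would leave them short of a tenth, with everything else still to remove.

First I need medium matching the bathhouse water's major cations, inorganic carbon and pH, with 0.19 mM ammonium and 0.29 mM phosphate. Each tube gets a 1–2 mL base of 0.5% agarose. I'll tilt it about 45°, set 0.5–0.8 mL of FeS agarose to one side, and add 4.0 mL of liquid.

Could I skip the tilting? Liquid over a flat plug only gets me partway. The shelf probably gives settled cells oxygen, though it might instead spare them sulfide exposure. Either explanation leaves me pouring the same tube.

I'll inoculate 100 µL at 10^-4 through 10^-6 and assay the shelf deposits after 14 days at 29°C. The best tube goes into repeated dilution series. Since the mat's leading lineage can be missed, I'll check every isolate's identity along with its purity.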